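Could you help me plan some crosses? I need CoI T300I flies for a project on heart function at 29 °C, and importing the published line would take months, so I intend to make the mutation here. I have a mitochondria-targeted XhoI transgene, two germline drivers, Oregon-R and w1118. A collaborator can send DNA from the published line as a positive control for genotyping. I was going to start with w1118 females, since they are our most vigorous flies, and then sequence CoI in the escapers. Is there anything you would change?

I would let sequence decide which females you start with. T300I kills at 29 °C only alongside CoIII leucine 109, a variant that is harmless alone. Most stocks, including the w1118 tested, have proline there and would give you an essentially healthy mutant.

1. Use your collaborator's DNA as the reference, and compare its entire mtDNA coding region with those of your own cultures. Include both drivers, because the original came from a driver stock.
2. Pick the closest match that is homoplasmic for leucine 109. If none has it, obtain a stock that does.
3. Keep that lineage on the female side throughout, since males cannot supply the variant later. If a driver qualifies, mate its females to your XhoI males.
4. Check that recovered lines are homoplasmic at both sites.
5. Backcross the mutants and a donor control to the same male stock.
6. Try a small batch at 29 °C before any heart recordings. If adults last beyond five days, look at CoIII first. Should it show proline, keep those flies for comparison and remake the mutant.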